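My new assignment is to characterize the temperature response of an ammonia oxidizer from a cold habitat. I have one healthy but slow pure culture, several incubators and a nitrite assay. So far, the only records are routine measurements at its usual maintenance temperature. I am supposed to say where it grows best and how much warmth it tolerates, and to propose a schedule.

Most people would put one batch at each temperature and choose the fastest. That would tell me how cells behave for their first few divisions, but they might be unable to keep it up. Both of my answers could come out several degrees too high.

I will still begin with such a screen, in triplicate from one active culture, with temperatures 2–3 °C apart near and above the usual one. The medium will contain 1 mM ammonium and receive a 20% inoculum harvested at 600–700 µM nitrite. A day-zero reading will capture the carryover. Warm bottles need sampling roughly twice a week and cold ones every two to four weeks, depending on their pace.

Each bottle's rate is the slope of ln(nitrite) versus time while the increase is exponential. I also want final nitrite. If warmer bottles stop sooner and lower, they are inhibited, however well they began.

The decisive work comes next. With log2(1/0.2) giving only 2.3 doublings per passage, I cannot call a culture acclimated after one subculture. It could slow again in the third round. I will take the apparent winner, its neighbors and a maintenance control through at least three passages, holding dilution and transfer nitrite fixed. Then I will plot rates by passage and discard temperatures where rate or final nitrite keeps slipping relative to the control. Unclear trends mean more passages, and curve fitting waits until rates settle.

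My optimum will be the fastest stable temperature, possibly also the highest stable one. Transient activity gets its own line in the report. With evidence from only one strain behind this concern, I cannot borrow a correction, and unchanged rates would validate my screen.

I will ask for a year or more because of the cold bottles. Their small gains need uninoculated controls and evaporation checks, and any growth claim at the extremes needs cell counts.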